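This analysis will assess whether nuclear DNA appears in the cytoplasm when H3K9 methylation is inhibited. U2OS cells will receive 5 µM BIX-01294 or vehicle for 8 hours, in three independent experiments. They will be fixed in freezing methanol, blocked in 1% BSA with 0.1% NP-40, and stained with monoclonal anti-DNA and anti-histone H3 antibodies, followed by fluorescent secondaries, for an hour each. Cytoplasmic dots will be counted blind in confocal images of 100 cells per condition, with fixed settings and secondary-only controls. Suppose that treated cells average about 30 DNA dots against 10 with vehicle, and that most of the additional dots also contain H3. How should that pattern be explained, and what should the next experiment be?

I picture the cell spending eight hours with G9a and GLP inhibited, gradually losing some H3K9 methylation, until cold methanol stops it within seconds. Chromatin is precipitated where it lies, so I doubt that blocking and staining would scatter it, particularly in treated cells alone.

Its mitochondria also hold DNA that the antibody could reach, which may explain some of the ten baseline dots. To explain the increase, though, mitochondria would have to supply about twenty extra dots, mostly containing H3. Mitochondrial DNA is packaged by TFAM and lacks histones, so that doesn't fit.

The cell also accumulates BIX-01294, a weak base, in its lysosomes, and at 5 µM its autophagy may be disturbed. That could plausibly affect how much chromatin lingers in the cytoplasm, so it bears on the mechanism, although the material would still be nuclear.

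I would read the pattern as a roughly threefold rise in cytoplasmic DNA dots, driven mainly by chromatin fragments of nuclear origin. Next I would test whether reduced methylation is responsible, repeating the counts after G9a/GLP knockdown and with an unrelated inhibitor such as A-366, while confirming loss of H3K9me2. Co-staining for lamin B1 and LC3 would begin to show how the fragments leave and where they go.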